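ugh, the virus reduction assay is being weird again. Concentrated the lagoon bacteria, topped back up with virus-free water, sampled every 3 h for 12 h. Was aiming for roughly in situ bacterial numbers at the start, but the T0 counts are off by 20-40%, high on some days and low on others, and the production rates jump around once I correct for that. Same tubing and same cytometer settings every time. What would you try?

I'd count the concentrate before topping it up. Bacterial recovery varies from day to day, so diluting by volume alone will miss the target. A quick SYBR count takes about 20 minutes, and you can then calculate how much virus-free water to add.

If it still misbehaves, try these in order:

1. Even out recovery. Keep pressure low and the concentration factor constant, never let the membrane run dry, and recirculate with the permeate closed before collecting.
2. Check for clumping or uneven mixing. Invert gently before splitting and count three separate T0 subsamples. If they differ by more than about 10%, look for aggregates under the microscope.
3. Count the virus-free water and a stained blank, and check cytometer flow rate with beads. Carryover could explain the high days, and flow can drift at identical settings.

Being 20 to 40% off is workable if you multiply each bottle's slope by in situ bacteria divided by its measured T0 bacteria. That only shifts rates by about 0.7 to 1.7 times, so look at the uncorrected slopes too. If those are noisy, run triplicate bottles, remove more of the background viruses, and sample every 1.5 to 2 hours early on, when new infections matter least. If replicate bottles agree, the differences between days may well be real.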